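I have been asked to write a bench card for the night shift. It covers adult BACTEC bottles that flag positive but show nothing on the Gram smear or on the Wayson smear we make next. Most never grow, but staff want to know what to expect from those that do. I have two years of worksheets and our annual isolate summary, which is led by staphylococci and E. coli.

The summary would mislead me, because common organisms are rarely missed. Wayson recovers most overlooked Gram-negatives but few yeasts, so I provisionally expect about half of these isolates to be yeasts, chiefly Candida albicans. That figure rests on limited evidence, and I will check it against our worksheets. For each group, I need the fraction Gram missed and the fraction of those Wayson also missed. Multiplying both by prevalence, then rescaling to total one, gives the mix. My card will warn that two blank smears do not exclude candidemia.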